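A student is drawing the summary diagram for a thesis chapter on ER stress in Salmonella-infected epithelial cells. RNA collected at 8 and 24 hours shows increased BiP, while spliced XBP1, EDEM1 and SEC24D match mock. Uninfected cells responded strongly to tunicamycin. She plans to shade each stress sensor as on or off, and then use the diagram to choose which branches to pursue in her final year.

**1. How should she shade IRE1?**

She should mark it as undetermined. Splicing needs both cleavage by IRE1 and ligation by RTCB, which can fall during infection. Meanwhile, phosphorylated IRE1 can signal through TRAF2 to JNK without its RNase. EDEM1 and SEC24D merely follow spliced XBP1, BiP is not specific to IRE1, and her tunicamycin control tested only uninfected cells.

**2. What would settle the diagram?**

She needs lysates made with phosphatase inhibitors at 1, 4, 8 and 24 hours, because phosphorylation can peak early. She should blot Ser724-phosphorylated and total IRE1, verify the band by knockdown, and calculate infected phospho/total divided by time-matched mock phospho/total. RTCB and phospho/total JNK should be measured alongside. A rise beyond replicate variation earns the label "IRE1 active, splicing not induced".

**3. When could she drop this branch?**

She could drop it if phosphorylation and splicing both stay flat with working controls. Laboratories do not all see the two diverge, so she must test her own cells. If phosphorylation rises, she should ask whether independent IRE1 siRNAs prevent JNK activation.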